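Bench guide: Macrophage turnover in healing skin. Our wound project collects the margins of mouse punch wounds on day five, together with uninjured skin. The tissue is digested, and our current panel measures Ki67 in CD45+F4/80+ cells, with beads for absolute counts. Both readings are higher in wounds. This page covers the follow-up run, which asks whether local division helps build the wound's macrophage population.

1. Split the F4/80+ gate, because monocyte-derived dendritic cells can fall inside it and supply its Ki67 signal. After removing eosinophils and monocytes, identify CD64+MerTK+ macrophages, then CD11c+MHCII+ dendritic cells among the rest.
2. Count each subset and measure two-hour EdU uptake, since the cells accumulating may differ from those dividing.
3. Conclude that macrophage proliferation increases only if their own labelling rises. Transcripts implicate dendritic cells in cold-exposed brown fat, but macrophages do divide in other settings, so skin needs its own test.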